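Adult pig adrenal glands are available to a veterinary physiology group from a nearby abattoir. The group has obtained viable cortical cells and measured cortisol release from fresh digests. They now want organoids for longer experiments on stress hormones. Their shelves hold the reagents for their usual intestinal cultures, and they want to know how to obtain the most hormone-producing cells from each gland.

The number of cells left after a passage depends on how many join organoids, how much they divide and how many survive collection. An intestinal stem cell can build an organoid alone, so fixing it in a Matrigel dome costs little. A cell that seldom divides must meet others, and a gel probably prevents that. This would explain why adult human adrenocortical cells expand when floating, yet tend to grow adherently in domes and are largely lost at passaging.

Suspension is therefore a sensible first candidate, but the human evidence is thin and pig cells may behave differently. Divide one digest between domes and matrix-free wells, using the same medium. For the latter, treat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature, rinse twice with PBS and add about 30,000 cells per well. Feed every three days without discarding aggregates.

At each passage, calculate expansion as cells recovered divided by cells seeded. Keep the format that yields more cells while preserving ACTH-stimulated cortisol release. Human cultures slow after passage three, so plan early experiments until you know the limit for pigs.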